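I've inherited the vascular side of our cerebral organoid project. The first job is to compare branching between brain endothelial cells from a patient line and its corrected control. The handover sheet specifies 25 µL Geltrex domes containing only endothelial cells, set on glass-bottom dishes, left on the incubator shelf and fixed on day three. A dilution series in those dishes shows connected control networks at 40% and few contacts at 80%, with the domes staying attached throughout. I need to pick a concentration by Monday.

My first question is whether that series resembles the experiment I will actually run. It wouldn't if I were embedding organoids in floating droplets for weeks of shaking. In that setting, the gel is a temporary carrier that brings cells to the tissue as it breaks down. Networks can then develop on the organoid even when they fail in gel alone, and I would begin at 80% because 60% droplets are already fragile.

My domes contain only endothelial cells, however. There is no organoid surface for them to reach, so the branching I score has to happen in the dome. They also stay on glass without transfers or shaking, and the soft ones hold in place. The series therefore tests the right thing.

I'll use 40%. Going to 80% would leave even the control poorly connected and could hide a difference between the lines. I'll keep the gel lot, cell density and fixation time the same for both, and score junction density and free ends on coded images from independent cultures.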